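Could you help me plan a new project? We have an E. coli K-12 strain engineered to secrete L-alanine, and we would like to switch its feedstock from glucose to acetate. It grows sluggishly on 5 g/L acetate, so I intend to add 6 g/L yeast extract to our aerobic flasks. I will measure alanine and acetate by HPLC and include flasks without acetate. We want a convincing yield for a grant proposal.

Keep those control flasks, but reconsider the extract. It may restore growth while acetate contributes almost no product, and it contains alanine itself. Your controls would then correctly document a process that does not work.

I would borrow the approach used for acetoin and butanediol, which also come from pyruvate.

1. Build the experiment around buffered mineral medium with trace metals, B vitamins, 5 g/L acetate and one initial addition of roughly 0.9 g/L aspartate. This is the most important change.

2. If your strain retains ldhA and adhE, compare it with a double deletion. The benefit for diols extends to aerobic culture.

3. Inoculate washed cells at OD600 0.5. Try zero, half, full and double aspartate, each with and without acetate.

4. Report (alanine formed with acetate − alanine formed without) / acetate consumed, and use the least aspartate that sustains the difference.

The support for this comes from diol production in E. coli W, so transfer to your strain and product is uncertain. Aspartate can itself feed alanine synthesis, so confirm that alanine keeps rising after it disappears.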